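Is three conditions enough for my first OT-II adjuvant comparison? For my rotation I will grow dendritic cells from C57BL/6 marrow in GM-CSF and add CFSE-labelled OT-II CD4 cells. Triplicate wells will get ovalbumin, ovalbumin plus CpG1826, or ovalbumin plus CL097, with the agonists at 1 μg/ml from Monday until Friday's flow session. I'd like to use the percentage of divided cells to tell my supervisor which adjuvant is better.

Picking the wells with the most division is the standard approach, and here it could make you discard a working adjuvant. Both agonists suppress proliferation in this system, leaving essentially none at day four with ovalbumin protein, yet CpG boosts expansion in mice. Add inhibitor arms, and make the final choice in animals.

1. Plate 1×10^5 dendritic cells and 5×10^5 labelled OT-II cells with 25 μg/ml ovalbumin, keeping your three conditions.
2. Run each one four ways: solvent, 40 μM L-NMMA (a nitric oxide synthase inhibitor), 10 μM indomethacin (a cyclooxygenase inhibitor), and both.
3. Include an uninhibited set with 0.1 μM ovalbumin peptide in place of protein. This tells the agonists apart, with CL097 suppressing more.
4. On Friday, collect CFSE profiles, live counts, nitrite and prostaglandin E2 (PGE2).
5. Compare each agonist with ovalbumin alone in its own arm, because the drugs lift that control too. Report all arms together.

Expect little help from L-NMMA, some from indomethacin, and much more from the pair. Nitric oxide and PGE2 probably each suppress when the other is blocked, but L-NMMA may simply be underdosed.

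Before dropping either drug, add a fifth arm. Titrate an inducible nitric oxide synthase inhibitor until nitrite is at background, with PGE2 still high and antigen-only division intact. If that restores most proliferation while 40 μM L-NMMA leaves residual nitrite, use full nitric oxide blockade alone. If only the pair works well, keep both. Omit inhibitors if there is no suppression in solvent, and rely on mice if nothing rescues.

Rescued cultures can still misrank adjuvants, so finish by immunising OT-II recipients with 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, without inhibitors. Day-four lymph node proliferation won't distinguish the two. Recommend, for that regimen, whichever gives more splenic OT-II cells on day eleven.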